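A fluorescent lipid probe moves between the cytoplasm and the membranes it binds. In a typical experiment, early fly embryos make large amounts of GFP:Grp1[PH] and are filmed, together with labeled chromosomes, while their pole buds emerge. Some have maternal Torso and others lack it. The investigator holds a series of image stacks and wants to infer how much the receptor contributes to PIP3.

Let C be the free probe concentration. Away from saturation, rim brightness is roughly M = gC(aP + N), where P is PIP3, a describes its binding, N represents other binding, and g describes membrane per pixel.

Brightness across a whole pole mixes all these terms. Lowering P need not dim it, and indeed the polar signal can persist and widen without Torso. A larger contribution from N is a possible but untested cause.

Cytoplasmic brightness tracks C, so dividing gives R = M/C = g(aP + N). Accordingly, segment each bud, divide its raw mean membrane intensity by its mean cytoplasm excluding the nucleus, and average by embryo. Because N survives, R is relative. Because g survives, check a general membrane marker for a matching change.

Finally, the difference in P is small, since Germ cell-less degrades Torso in normal buds, and its visibility depends on time. Align movies on cycle 10 metaphase, plot the previous 300 seconds, and test embryos at metaphase by Mann–Whitney. The gap may be absent 150 seconds earlier. This timing is thinly supported, so recheck it with weaker expression.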